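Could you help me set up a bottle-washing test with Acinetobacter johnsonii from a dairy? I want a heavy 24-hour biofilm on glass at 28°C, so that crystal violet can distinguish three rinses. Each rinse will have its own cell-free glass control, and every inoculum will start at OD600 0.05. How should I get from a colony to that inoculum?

Rinse residue might bind the dye, but your cell-free controls will reveal that. What remains open is how the cells live before the test, and organisms often keep a physiological state well after being moved. B16F10 mouse melanoma cells that have been crowded form poorer tumours even when highly viable, probably because they have matured.

Your equivalent is the starter. If it yields cells slow to attach, all three rinses could look alike for want of anything to remove. In A. baumannii at 37°C, an unshaken starter gives much more biofilm on glass than a shaken one diluted to the same OD. For your species and temperature, that is only a lead.

Set up three independent starters standing and three shaking, matched in vessel, volume and age. Mix at harvest, dilute straight to 0.05, and stain the glass after 24 hours. Adopt the standing method if it gives the stronger blank-corrected signal.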